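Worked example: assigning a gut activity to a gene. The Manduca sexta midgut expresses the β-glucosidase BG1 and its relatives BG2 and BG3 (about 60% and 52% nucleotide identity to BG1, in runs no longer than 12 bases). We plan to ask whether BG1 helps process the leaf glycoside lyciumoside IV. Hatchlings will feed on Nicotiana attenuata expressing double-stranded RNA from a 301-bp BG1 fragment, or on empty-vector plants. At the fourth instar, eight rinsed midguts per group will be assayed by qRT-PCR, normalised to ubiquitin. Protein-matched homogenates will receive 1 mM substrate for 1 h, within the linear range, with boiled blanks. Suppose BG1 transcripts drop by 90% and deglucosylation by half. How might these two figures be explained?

The two figures measure different things: qRT-PCR reports one gene's transcript, whereas the homogenate reports every enzyme able to remove glucose from lyciumoside IV. They need not fall in proportion.

One concern is that the double-stranded RNA also silences BG2 or BG3. That generally requires matching stretches approaching the roughly 21 bases of a small interfering RNA, so runs of 12 or fewer make substantial cross-silencing unlikely.

Another is that the preparation contributes activity. Leaf or microbial glucosidases could survive rinsing and, being heat-sensitive, would not appear in boiled blanks. To explain the remainder, however, traces left on rinsed tissue would have to rival the midgut's own digestive enzymes, which is unlikely. The blanks cover non-enzymatic hydrolysis, while protein matching and linear conditions make the rates comparable.

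Finally, BG1 protein might fall less than its transcript. Silencing from hatching leaves little scope for old enzyme to persist, because most fourth-instar gut tissue forms during exposure, although protein output need not track transcript exactly.

The likeliest explanation is that BG1 performs a substantial share of the deglucosylation and that other glucosidases, possibly BG2 and BG3, supply most of the remainder. If BG1 protein also falls by 90% and the others are unchanged, its share is roughly 0.5/0.9, or 55%, under these assay conditions. Of the 50 activity units remaining from an original 100, about 5 would then be BG1 and 45 other enzymes. A smaller protein decrease, or compensation by the relatives, would imply a larger share.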